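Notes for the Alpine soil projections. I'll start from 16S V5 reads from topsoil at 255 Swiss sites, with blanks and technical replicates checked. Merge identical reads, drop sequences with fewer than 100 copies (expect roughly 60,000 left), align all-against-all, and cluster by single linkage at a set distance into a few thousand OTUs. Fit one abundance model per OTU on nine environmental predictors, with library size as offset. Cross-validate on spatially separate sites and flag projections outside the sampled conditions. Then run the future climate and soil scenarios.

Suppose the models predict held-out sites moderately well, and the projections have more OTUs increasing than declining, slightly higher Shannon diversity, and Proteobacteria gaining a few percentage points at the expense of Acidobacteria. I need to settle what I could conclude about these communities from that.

With library size as an offset, the models describe each OTU's share of the reads. Moderate performance at spatially separate sites means they capture environmental associations that transfer to new places. Projecting them assumes that today's differences between sites are a guide to change over time, so I'll put most weight on sites within the sampled conditions.

Could the clustering create the pattern? Single linkage can chain distinct sequences together, and another cut-off would change the OTU count and the exact Shannon values. However, present and future are compared using the same units. Lumping organisms with different preferences would mostly blur their responses, and the held-out performance shows that useful signal survives. Merging or splitting close relatives also rarely moves reads between phyla. Grouping would have to be badly distorted to manufacture a shift of several points from Acidobacteria to Proteobacteria, and nothing here suggests that.

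The three results also fit together, since many OTUs gaining a little share while fewer lose more can raise evenness, and hence Shannon diversity, without any new taxa arriving.

I can conclude that, under these scenarios, the common topsoil bacteria retained by my filter are projected to undergo a modest reshuffling. At this OTU resolution, more gain than lose relative abundance, communities become slightly more even, and Proteobacteria gain a few percentage points at the expense of Acidobacteria.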